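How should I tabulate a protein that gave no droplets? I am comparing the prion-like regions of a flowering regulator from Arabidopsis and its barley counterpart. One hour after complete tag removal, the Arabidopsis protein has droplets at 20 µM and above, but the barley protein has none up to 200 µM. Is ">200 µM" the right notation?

Write "no droplets at one hour; threshold undetermined." A weakly self-associating prion-like region can take 10–12 hours after cleavage to condense, so the barley threshold might fall among the concentrations you already tested.

If the wells have stayed sealed at a fixed temperature, photograph both species again at the same time, at least 12 hours in. Otherwise, set up fresh sealed series overnight. That waiting time comes from one protein family, so check yours again at 24 hours, and keep going while the lowest concentration with droplets continues to decline.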